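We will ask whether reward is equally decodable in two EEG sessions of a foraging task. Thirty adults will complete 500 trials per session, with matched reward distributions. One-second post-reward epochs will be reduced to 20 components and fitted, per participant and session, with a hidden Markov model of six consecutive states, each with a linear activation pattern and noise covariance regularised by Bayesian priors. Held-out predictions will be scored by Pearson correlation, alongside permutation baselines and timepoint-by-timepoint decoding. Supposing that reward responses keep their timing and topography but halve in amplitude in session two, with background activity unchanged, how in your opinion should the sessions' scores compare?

The useful question is whether anything between scalp and score could undo the halving. Gel, electrode contact and cap placement can alter noise and topography, but you have stipulated that those are unchanged. Referencing, filtering and epoching act linearly on response and background alike. Rescaling each session enlarges both together, and although Pearson correlation ignores the scale of the predictions, it remains sensitive to their noise. The reward signal therefore reaches the model with a quarter of its former power against the same background.

The reduction to 20 components also discards low-variance directions, assuming it is PCA, and a weaker response could be retained less well. However, background activity usually determines the leading components, so both sessions should keep much the same subspace. The priors likewise shrink a weak pattern somewhat more. These effects are probably small and would tend to widen the gap.

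The six states do more than track timing, since they also average over whatever changes within each state. Too few would blur patterns, and too many would be poorly estimated. To reverse the comparison, though, that choice would have to penalise session one enough to cancel a fourfold power advantage. With identical timing, topography and state number, and 500 trials feeding each state, that is implausible. State boundaries may just be a little less certain in session two.

I would expect clearly lower scores in session two. For an ideal linear decoder, the new correlation is r divided by the square root of (4 − 3r²), so roughly 0.20 becomes 0.10, 0.30 becomes 0.16 and 0.50 becomes 0.28. Finite training data will probably cost a little more. Permutation baselines should stay near zero, and timepoint decoding should show lower peaks at the same latencies. A paired comparison across thirty people should detect the drop, provided session one decodes comfortably above chance.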